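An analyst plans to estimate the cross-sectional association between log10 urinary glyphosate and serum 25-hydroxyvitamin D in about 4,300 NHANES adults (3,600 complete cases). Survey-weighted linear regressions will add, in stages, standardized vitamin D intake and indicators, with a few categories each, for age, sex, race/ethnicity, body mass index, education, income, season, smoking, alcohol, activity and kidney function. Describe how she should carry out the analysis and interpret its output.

If this analysis gave a misleading answer despite tidy diagnostics, one suspect would be overlap among income, education, race, body mass index and lifestyle. However, correlation among covariates mainly inflates their own standard errors. The glyphosate estimate suffers only to the extent that they jointly predict glyphosate. They would have to explain 75% of its variance to double its standard error, whereas a generous rough guess of 20% gives only 12% inflation. With 3,600 complete cases, there is no reason to drop confounders on this account.

A less visible step is the spot urine sample, whose concentration reflects hydration as well as exposure. Kidney function categories do not capture that. Dilution mostly adds noise and weakens the slope; to create an association, it would have to track vitamin D after adjustment for age, sex, race and body size. A modest shift is more likely than a reversal, and adding log urinary creatinine addresses it simply.

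Staged models could also mislead if the sample shrinks as covariates enter, because losing about 700 people could masquerade as an effect of adjustment. A 16% loss is unlikely to dominate unless it depends strongly on both glyphosate and vitamin D, and holding the sample fixed removes the ambiguity.

She should proceed with the staged regressions, using glyphosate subsample weights rescaled for the pooled cycles, the survey strata and sampling units, and design-based degrees of freedom. The same complete cases should be analysed as a survey subpopulation at every stage, with creatinine adjustment reported and the handling of nondetects stated. The fully adjusted coefficient is the difference in mean 25-hydroxyvitamin D, in nmol/L, per tenfold higher urinary glyphosate, and multiplying it by 0.30 gives the difference per doubling. Changes between stages most likely reflect confounding. The estimate and its interval describe a cross-sectional association and do not establish causation.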